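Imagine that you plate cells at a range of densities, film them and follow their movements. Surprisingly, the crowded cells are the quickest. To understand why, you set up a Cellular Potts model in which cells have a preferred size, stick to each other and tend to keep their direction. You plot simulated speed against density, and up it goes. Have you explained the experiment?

Ask yourselves how those cells get through the traffic. To the computer, a cell is a label on some pixels, and we never said that the pixels must touch. Push it along, and it may crumble, seep through its neighbour and carry on. You record an impressive speed for something no living cell does.

So give each cell a colour and watch the crowd. Count the pieces per cell, remembering that a periodic lattice wraps around, and plot how often cells are broken at each density. Then comes the essential test. Forbid moves that disconnect a cell, keep everything else fixed, and run the whole series again. Your upward curve may now point downward.

Make sure that single cells still move properly, and recalibrate if they do not. Vary propulsion and contact energies too, because we do not know how widely this problem occurs. Also measure how long cells remember their direction, and be suspicious if only speed increases. A speed-up that leaves with the fragments is an artefact. One that survives deserves a search for its mechanism.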